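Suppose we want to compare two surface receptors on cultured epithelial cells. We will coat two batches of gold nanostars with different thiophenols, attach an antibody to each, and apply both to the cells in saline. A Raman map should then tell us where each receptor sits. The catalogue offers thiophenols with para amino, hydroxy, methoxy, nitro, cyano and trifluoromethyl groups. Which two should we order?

You will be tempted to take the two cleanest spectra. But a reporter also changes the particle's surface. On 60 nm citrate gold in dilute pH 8.5 borate, about 4 µM of the amino or hydroxy compound precipitates the colloid, polar though those groups are. Methoxy loses you most of it.

What sorts them is the Hammett constant σp, which is negative for electron-donating para groups. In that system, reporters above roughly −0.2 leave freshly coated particles dispersed. So begin with the high values: nitro at 0.78, cyano at 0.66 and trifluoromethyl at 0.54. Then look for separate bands, such as nitro at 1336 cm⁻¹ and cyano at 2225 cm⁻¹.

Now, we have stars in saline, and we don't know that the ranking carries over. That makes the next step the most important one. Set up an aliquot of stars for each candidate and two controls, one with 4-nitrobenzenethiol and one with acetonitrile alone. As a starting dose, add 2 µL of 2 mM reporter in acetonitrile per millilitre. Vortex, rotate for five minutes and spin. Ten minutes at 5,500 rpm serves for the 60 nm gold, but adjust for your rotor and your stars. Resuspend every tube identically in the saline you intend to use.

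Compare colour and absorbance at the stars' own plasmon peak, looking at the controls first. Both must remain dispersed. If either fails, change the conditions, perhaps by lowering the salt, until both hold.

Keep any candidate that matches them, whatever its σp. Replace a failure with something of higher σp or, if its value was already high, test alternatives one by one. Repeat the comparison with linker and antibody attached, in the medium the cells will see.

For our receptors, then, we order nitro and cyano, and spend the first few millilitres of stars on that test.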